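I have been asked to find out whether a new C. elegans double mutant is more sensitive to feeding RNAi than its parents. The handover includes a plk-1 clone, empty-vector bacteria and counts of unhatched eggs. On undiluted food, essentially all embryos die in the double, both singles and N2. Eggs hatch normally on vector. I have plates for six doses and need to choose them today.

A hasty report would call these strains equally sensitive, when complete lethality hides any difference. I need a lower dose, and the question is how far down to look.

If this clone worked poorly in wild type, I would crowd my mixtures between 50% and 100%. With such clones, a hypersensitive mutant may barely pass the knockdown threshold, so even one halving can erase its phenotype. But N2 loses all its embryos here too. This clone is potent without any sensitizing mutation and may need much greater dilution. A narrow series could spend every plate on complete lethality.

I will use the usual wide series, mixing density-matched cultures to give 100%, 30%, 10%, 3%, 1% and 0.3% RNAi bacteria, with vector-only controls alongside. Once I see where the more sensitive single starts hatching, I can fill in that interval if necessary. Then I will compare the double with both parents on one batch of plates, at a dose that leaves room for lethality to rise.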